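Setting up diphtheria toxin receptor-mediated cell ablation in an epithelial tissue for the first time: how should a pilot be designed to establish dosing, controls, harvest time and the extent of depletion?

I'd run the pilot in two stages, finding the dose first and then the timing. Assuming mice, start with vehicle and roughly 5, 15 and 50 µg/kg DT intraperitoneally, using three or four animals per group and both sexes. Centre that range on published doses for your line, because tolerance depends on where else the receptor is expressed. One or two injections often suffice for direct DTR knock-ins, while Cre-activated lines commonly need three or more daily doses. Harvest 24 hours after the last injection and choose the lowest dose that gives near-maximal loss.

The essential controls are DTR-negative littermates given the top dose, which reveal toxin side effects, and DTR-positive mice given vehicle, which set the baseline. If you use CreER, give every group tamoxifen and allow at least a week of washout where cell turnover permits, since tamoxifen can itself injure some epithelia. Weigh daily and agree on humane endpoints beforehand.

At the chosen dose, collect tissue about 12 to 24 hours after the first injection for cleaved caspase-3, then one, three and seven days after the last for depletion and recovery. Epithelia can refill within days, so a late harvest can make good ablation look like failure. An EdU pulse two hours before harvest captures the regenerative response.

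Measure depletion by counting target cells per gland, crypt or length of basement membrane, blinded and at matched sites, with the mouse as the replicate. Use an independent marker alongside any reporter, since cells can switch off a promoter without dying. Add H&E for collateral damage and qPCR as supporting evidence. If your model is the Lgr5-DTR stomach corpus, count chief cells stained for gastric intrinsic factor, since Lgr5 mRNA can stay level despite good ablation, apparently because surviving cells upregulate it. This may not hold in every lab, so check the transcript against your counts.

If depletion is incomplete, stain survivors for the receptor, human HB-EGF. Positive survivors usually call for more doses, whereas negative ones suggest mosaic expression or replacement. If systemic toxicity limits you, try lower repeated doses or local delivery. Finally, store concentrated DT in single-use aliquots at -80°C, and buy enough of one lot for the whole study.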